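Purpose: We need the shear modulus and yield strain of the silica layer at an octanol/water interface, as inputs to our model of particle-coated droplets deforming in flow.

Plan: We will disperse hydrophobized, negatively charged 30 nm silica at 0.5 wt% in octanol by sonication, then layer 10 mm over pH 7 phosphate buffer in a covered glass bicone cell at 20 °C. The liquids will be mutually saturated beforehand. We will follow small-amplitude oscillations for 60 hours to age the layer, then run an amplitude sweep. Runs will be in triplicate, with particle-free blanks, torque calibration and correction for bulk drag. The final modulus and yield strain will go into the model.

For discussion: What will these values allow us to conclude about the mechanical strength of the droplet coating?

Our 10 mm of dispersion holds about 40 grams of silica per square metre of interface, roughly a thousand monolayers. Only a small fraction needs to collect near the bicone edge for us to measure something much thicker than a droplet coating.

Isolated 30 nm particles should settle only tens of micrometres at most in 60 hours, so they are a minor concern. Micrometre aggregates, whether left by sonication or formed in the wet octanol, could settle millimetres. The flat interface is also the floor of our suspension, and it will catch those aggregates whether or not they adsorb.

The octanol may make adsorption weak, too. It is itself surface active, giving a tension against water of only about 8 mN/m, and it can bind remaining silanols and make the particles more oil wetted. Their negative charge may further hinder attachment. We could therefore grow a sediment with a convincing modulus and yield point over a sparsely coated interface. A moving droplet would be unlikely to retain that deposit.

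Mutual saturation and the cover should largely exclude solvent transfer and evaporation. A steel bicone could release metal ions that bridge silica, but neutral phosphate should keep dissolved iron very low. Our controls do not address sediment, however. Blanks contain no particles, the drag correction assumes uniform bulk liquids, and triplicates could all reproduce the same deposit. Even a plateau might only mean that the aggregates have finished settling.

We cannot tell yet whether sediment will dominate, but we can be fairly sure that this design would not distinguish it from an ageing adsorbed film. The values would describe the layer formed in this cell, and could substantially overstate the coating's stiffness while giving an unrelated yield strain.

We should hold them out of the model and add one comparison, using the same dispersion at a substantially different depth, with the drag correction recalculated. Adsorption should barely depend on depth with particles in such excess, whereas the supply of rapidly settling material grows with it. If the ageing curves differ, we should reject the final values as coating properties. If they agree, we can use the modulus provisionally, taken at an age matching our droplets.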